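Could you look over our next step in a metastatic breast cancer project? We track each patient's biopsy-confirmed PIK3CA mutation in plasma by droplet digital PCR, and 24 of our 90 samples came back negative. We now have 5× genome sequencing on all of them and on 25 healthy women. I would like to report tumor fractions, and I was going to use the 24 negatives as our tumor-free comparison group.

Keep those 24 as unknowns. Missing one mutation does not limit how much tumor DNA a sample holds, and real signal among them would inflate your background.

1. Build the ichorCNA reference from some of the healthy women and use low-purity initialization.
2. Determine the floor from the remaining women plus patients whose low burden is supported by other evidence. Include both, as healthy plasma may understate it. You cannot borrow this number: some pipelines bottom out around 5% even at 6×, while many return less than 3% or zero despite tumor DNA being present.
3. Check correlation with PCR in each quartile of positive allele fractions. Report any range where ichorCNA stops following PCR downward as unquantifiable.
4. Regard negatives far above the floor as credible tumor signal. Look for matching copy number changes in biopsies and consecutive samples, and consult the clinical history.
5. Evaluate exp(−300 × nanograms assayed × expected allele fraction) for each of these. If this probability of sampling no mutant copies is negligible, low input was not responsible, though the cause may remain unknown.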